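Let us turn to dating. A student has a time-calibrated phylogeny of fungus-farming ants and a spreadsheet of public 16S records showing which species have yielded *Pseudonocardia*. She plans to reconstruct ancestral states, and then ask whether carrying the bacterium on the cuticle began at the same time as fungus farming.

The usual move is to count every record as a presence, which can drag the origin tens of millions of years too far back. Captive ants can gain cuticular *Pseudonocardia* that wild ones lack, even though *Acromyrmex* holds on to its own. Whole-ant records from early branches may reflect nearly identical gut bacteria.

She should trace each record's tissue and time in captivity. Consistently positive field cuticles mean present, adequately sampled negative ones mean absent, and captive or whole-ant evidence alone means unknown. Then she should reconstruct under both codings. An ancient origin that needs the doubtful records is unsupported.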